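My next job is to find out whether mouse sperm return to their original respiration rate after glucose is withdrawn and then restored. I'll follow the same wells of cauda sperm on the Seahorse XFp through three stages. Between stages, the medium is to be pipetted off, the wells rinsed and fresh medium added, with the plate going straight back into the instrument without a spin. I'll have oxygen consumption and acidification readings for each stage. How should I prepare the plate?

The first choice is whether to fix the cells to the bottom. That is unnecessary when sperm stay in one medium for the whole run. In that case, about 8 × 10⁶ suspended B6D2F1 sperm in 200 µl give steady rates, and oxygen recovers fully between readings.

Here, though, the medium comes off repeatedly with no centrifugation. Suspended sperm would leave in the pipette, and the falling signal would look like a failure to recover from glucose withdrawal. Ordinary attachment is right for this job, so these are my steps.

1. I'll hydrate the sensor cartridge and coat the plate with concanavalin A according to a standard sperm attachment protocol, treating the two blank wells in the same way.
2. I'll prepare assay media with and without glucose, matched in pH, buffering and temperature.
3. I'll collect and count the sperm, then seed six wells at the density that the attachment protocol specifies. The high load used for suspensions has no bearing here.
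4. I'll attach the cells as directed, rinse away loose ones and check under the microscope that the heads are held in an even layer.
5. I'll calibrate the instrument, equilibrate the plate and record the baseline in glucose.
6. I'll gently rinse three wells into glucose-free medium and measure again. The other three will get identical rinses with glucose present, to show what time and handling do by themselves. The blanks will get fresh medium too.
7. I'll exchange all wells into glucose medium and take the final readings, having looked for cell loss after each exchange.
8. I'll express each stage relative to that well's own baseline and compare withdrawn wells with controls. Any per-cell figure will use the number attached, since a formula for sperm dispersed through the liquid doesn't describe these wells.

I'll coat the plate and attach the sperm as usual.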